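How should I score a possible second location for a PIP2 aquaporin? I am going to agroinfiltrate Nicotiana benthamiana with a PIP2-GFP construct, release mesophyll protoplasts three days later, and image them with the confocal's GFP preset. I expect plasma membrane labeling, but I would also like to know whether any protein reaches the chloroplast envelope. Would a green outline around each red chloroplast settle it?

The customary reading is that chlorophyll is red and fills the chloroplast, so a green outline must be GFP. That fails because chloroplasts in these protoplasts can produce a green rim themselves at standard GFP settings.

Test the outline by fluorescence lifetime imaging. Measure your labeled plasma membrane as the GFP reference, then look for a component with the same lifetime in the rim. If there is none, write "no detectable envelope GFP," since traces could be missed.

If you lack the hardware, prepare GFP-free protoplasts with the same treatment, including Agrobacterium infiltration, because stress can alter autofluorescence. Compare many cells from two preparations at identical settings. Control rims that are absent or far dimmer let you keep the preset. Comparable rims mean that those images cannot support the claim.

Even real GFP could be in the cytosol or a membrane pressed against the chloroplast, so check its position with markers. Score the envelope only when the signal is distinguishable from background and sits on that membrane. Otherwise, score the plasma membrane alone.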